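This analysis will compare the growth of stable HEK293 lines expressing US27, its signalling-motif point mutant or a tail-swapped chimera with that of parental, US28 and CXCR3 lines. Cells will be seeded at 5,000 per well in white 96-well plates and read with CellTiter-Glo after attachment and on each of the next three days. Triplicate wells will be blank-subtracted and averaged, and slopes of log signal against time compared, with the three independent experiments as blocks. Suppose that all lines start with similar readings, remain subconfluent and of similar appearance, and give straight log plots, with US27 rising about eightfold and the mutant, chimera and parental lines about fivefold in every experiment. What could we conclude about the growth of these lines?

Let's imagine we report faster growth with US27 and later find we were wrong. Which step could our blanks and repeats have missed? One is the conversion from light to cell number, because CellTiter-Glo measures ATP, and larger or more metabolically active cells can contain more.

We are comparing log slopes, however, so a constant difference in ATP per cell moves the intercept and leaves the slope alone. To turn fivefold into eightfold, US27 cells would need to gain 60% more ATP per cell relative to the others over three days, smoothly enough to keep the plots straight. These are established lines with similar starting readings, similar appearance and no crowding. Such a steady drift is much less likely than a difference in cell number, and a direct count on the last day would confirm that cheaply.

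The other thing our repeats cannot see is the history of each line. If US27 is a single clone, all three experiments would reproduce any peculiarity of that clone. The mutant and chimera both matching the parental line argues against a general effect of selection, although it does not exclude a clonal one. This limits how firmly we assign the cause, while leaving the measured growth difference intact.

We can conclude that the US27 line has a reproducibly higher net growth rate. Eightfold in 72 hours means a doubling time of about 24 hours, against about 31 hours for fivefold, or a rate roughly 30% higher. The mutant and chimera show no such advantage, consistent with a requirement for the signalling motif and native tail, provided those proteins are comparably expressed and localized. Independent clones or pools would strengthen that attribution, and EdU with a death marker would separate faster division from better survival. We would judge US28 and CXCR3 from their own slopes, which aren't given here.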